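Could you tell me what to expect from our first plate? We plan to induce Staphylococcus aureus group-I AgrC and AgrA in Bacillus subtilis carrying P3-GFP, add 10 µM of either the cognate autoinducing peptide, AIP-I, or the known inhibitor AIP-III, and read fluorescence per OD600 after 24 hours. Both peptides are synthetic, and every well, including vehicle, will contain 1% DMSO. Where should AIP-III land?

Solvent is the usual worry, but yours is matched throughout. I'd look instead at the word "inhibitor", which was earned in one organism and is being applied in another. A transplanted receptor can answer the same ligand differently, even in the opposite direction.

Your receptor has moved into Bacillus, where, for unknown reasons, AIP-III alone activates it. Expect about 70% of the rise that AIP-I gives, enough to make you discard a good peptide as mislabelled. Both rises may also be small, because basal AgrA activity can leave AIP-I at only about twice vehicle.

Neither the direction nor the size of a response can be assumed to carry between these hosts. Measure your window with uninduced cells, induced cells plus vehicle, and induced cells plus saturating AIP-I. Add AIP-II as your contrast, since it should fall below vehicle. Then test each peptide against AIP-I as well as alone, and confirm any direction that matters in an S. aureus reporter.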